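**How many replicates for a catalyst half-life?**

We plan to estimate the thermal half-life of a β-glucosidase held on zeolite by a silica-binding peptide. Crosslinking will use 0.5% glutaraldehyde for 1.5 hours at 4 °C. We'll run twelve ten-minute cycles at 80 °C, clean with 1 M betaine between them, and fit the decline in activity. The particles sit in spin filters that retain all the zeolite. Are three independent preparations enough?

**Best answer**

Most people would worry about losing particles between cycles, but your filters take care of that.

Your fit, however, assumes that a coating stays on its support through every exposure. When liquid removes a coating, the readings describe an altered surface, and all the replicates share the error. Ionic liquids, for instance, can lift a thin carbon film, so that droplets supposedly measuring carbon actually sit on the material underneath.

Your coating is the enzyme. Betaine releases its peptide, and any protein that isn't linked into a network can pass through the filter. The fit will count that departure as heat damage, giving a half-life that is too short, however well three preparations agree.

Change the crosslinking before choosing a replicate number. A brief treatment in the cold can need about 10% glutaraldehyde. Relative to that, expect about half the bound activity after elution at 0.5%, and about four-fifths at 3%. For each 5 mg of loaded zeolite, use 40 µL of 25% stock and 60 µL of pH 6 phosphate, then wash three times. Challenge an aliquot with three five-minute rounds of betaine, alongside an uncrosslinked control, and assay both particles and eluates. Once only the control leaches, start with your three preparations and let their spread tell you whether you need more.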